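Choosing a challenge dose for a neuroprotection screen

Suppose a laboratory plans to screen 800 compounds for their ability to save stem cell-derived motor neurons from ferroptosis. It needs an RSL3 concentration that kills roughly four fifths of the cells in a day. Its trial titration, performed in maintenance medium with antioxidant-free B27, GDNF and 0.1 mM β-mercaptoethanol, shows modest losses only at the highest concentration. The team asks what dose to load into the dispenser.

The medium must be settled before the dose. β-Mercaptoethanol (BME) can suppress RSL3 killing even when B27 lacks antioxidants, and inhibiting GPX4 directly does not sidestep it. Extrapolating upward from this titration risks off-target toxicity, against which true ferroptosis inhibitors would look inactive.

Repeat the titration on one differentiation, divided between otherwise identical media with and without BME. Experience varies among laboratories, which makes this local check necessary. Replace the old medium thoroughly, keep BME out of the omission arm's drug dilutions, and ensure that untreated neurons remain healthy. Cover about 2 µM to below 1 nM in twofold steps for 24 hours.

Using controls specific to each medium, express viability as 100 × (treated − blank) / (vehicle − blank). The ratio of EC50 values, with BME over without, measures the masking, although an incomplete protected curve provides only a minimum.

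Select the dose leaving about 20% viability on the BME-free curve, and confirm that 1 µM ferrostatin-1 rescues it. Then run the entire screen, including compound dilutions, in that same medium.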